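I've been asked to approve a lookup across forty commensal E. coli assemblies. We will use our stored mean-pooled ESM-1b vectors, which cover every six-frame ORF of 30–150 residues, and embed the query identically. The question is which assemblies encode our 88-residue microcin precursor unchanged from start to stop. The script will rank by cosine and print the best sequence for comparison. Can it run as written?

A score based only on angle, applied to a huge pool, makes me pause. Unrelated entries can outrank distant relatives, probably because useful differences in vector length are lost. Divergent microcins can vanish from every query's shortlist this way. Reports are mixed, so anyone seeking relatives should check recovery against a whole genome, starting with Manhattan or Euclidean distance on unscaled vectors.

Relatives may well be buried in our lists too, but we aren't asking about them. An identical sequence gives the same vector, apart from rounding, and so has a cosine of one, which nothing can exceed. If the exact precursor is there, it will head the list. I'll run the script unchanged and record which printed sequences match.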